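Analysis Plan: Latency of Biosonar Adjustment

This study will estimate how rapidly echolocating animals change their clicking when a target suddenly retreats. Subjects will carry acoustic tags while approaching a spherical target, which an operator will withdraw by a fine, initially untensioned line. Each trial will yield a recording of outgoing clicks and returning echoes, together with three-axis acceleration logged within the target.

Latencies will be referenced to the apex of the V in each subject's echogram, where target range switches from decreasing to increasing. Trials lacking a distinct apex will be excluded.

Accelerometer onset is unsuitable because it captures line tensioning and sphere rotation, which scarcely show in echoes. It may precede reversal by approximately 100 ms, an interval comparable to the expected latency. We will measure this lead and verify that echo strength and slope remain steady throughout it.

The accelerometer will supply stimulus strength, defined as root-mean-square acceleration, with gravity removed, over the 500 ms following the first transient.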